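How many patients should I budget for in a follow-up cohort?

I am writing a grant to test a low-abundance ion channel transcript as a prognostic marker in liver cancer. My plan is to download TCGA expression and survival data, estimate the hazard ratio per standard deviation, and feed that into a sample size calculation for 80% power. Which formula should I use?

For a two-sided 5% test, you need about 7.85/(ln HR)² deaths. Divide by 1 − R², where R² is the share of expression variance explained by your covariates, and then by the expected fraction dying to get patients.

Check the input first, since halving ln HR quadruples your cohort. Two standard TCGA quantifications can order patients differently enough to turn a null result narrowly significant. The disagreement is established for weakly expressed LHFPL5 in lung adenocarcinoma and clear cell kidney cancer. Its reach to other genes is unsettled, so here is one reasonable check for yours.

Download GDC STAR and legacy RSEM values from Xena, both already logged, and declare one primary before viewing outcomes. Keep primary tumors with both values and complete clinical data, standardize each source, and fit identical Cox models. Put both hazard ratios and 95% intervals in the grant, with the Spearman correlation and the fraction switching sides of the median.

Calculate enrollment from each. Base the budget on your declared primary estimate, and show the other calculation as a sensitivity analysis.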